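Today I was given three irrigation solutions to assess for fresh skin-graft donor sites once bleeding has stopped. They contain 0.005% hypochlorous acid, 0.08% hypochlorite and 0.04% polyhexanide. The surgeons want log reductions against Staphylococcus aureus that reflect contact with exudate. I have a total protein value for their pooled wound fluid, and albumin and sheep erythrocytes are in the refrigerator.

Matching that protein value would mislead me, because chlorine demand depends on composition. Albumin with erythrocytes can understate killing, while low albumin alone could make the weakest rinse look excellent even if exudate inactivates it.

To mimic exudate's protein fragments, my inoculum goes into 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt. Combining inoculum, 3 g/L albumin and, two minutes later, product at 1:1:8 gives 2 g/L peptone and 0.3 g/L albumin. This approximation is only lightly validated, so I'll request some of their fluid for parallel tubes.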